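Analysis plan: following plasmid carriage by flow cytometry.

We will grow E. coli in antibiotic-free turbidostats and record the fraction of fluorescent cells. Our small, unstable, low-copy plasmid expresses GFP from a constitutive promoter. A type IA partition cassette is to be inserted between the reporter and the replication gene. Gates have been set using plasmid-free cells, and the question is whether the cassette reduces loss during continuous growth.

A quick reading of dark cells as partition failures could condemn a functional cassette. ParB spreading from parS may dim GFP in cells that still carry the plasmid, or cause real loss by silencing replication. Terminators prevent neither effect.

We will therefore enclose the full operon, its promoter and parS between single symmetric, high-affinity lac operators, with gfp, the marker and all replication functions outside. Crucially, the backbone will carry lacIq, since the operators obstruct ParB only when enough LacI occupies them. The feed will be free of lac inducers.

After confirming rapid loss of the empty vector, we will run three independent vessels for each combination of cassette present or absent and lacIq present or absent. Retention will be fluorescent cells divided by all gated cells at 0, 20 and 40 generations. Nonselective plating followed by replica plating will validate the gates, and qPCR will track copy number.

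Improvement that requires lacIq will suggest masked partition activity. Evidence for this barrier is sparse and indirect, so our conclusion will rest on these matched controls.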